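A single measurement of size cannot say what something is made of, and expectation tends to fill the gap.

Consider nanodiscs, patches of membrane held in a protein belt. A disc carrying two membrane proteins can emerge from a sizing column later than a disc carrying one, and be mistaken for it. The extra protein probably pushes out lipid, making the particle more compact.

Or consider blots used to follow the enzyme TTLL11 as it modifies tubulin. It also modifies an unidentified protein that runs between the two tubulin bands. Lump them together, and mutants that work poorly on tubulin seem healthy. The physical details differ, but in both cases position is accepted as identification.

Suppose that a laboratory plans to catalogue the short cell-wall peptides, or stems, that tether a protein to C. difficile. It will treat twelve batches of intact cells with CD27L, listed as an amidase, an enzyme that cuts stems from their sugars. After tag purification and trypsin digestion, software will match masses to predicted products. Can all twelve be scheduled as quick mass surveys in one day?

That timetable asks mass to do what column and gel position could not. As in the disc, a gain can mask a loss. A stem that keeps its fourth residue, an alanine, but lacks its first, also an alanine, weighs exactly as much as one containing just the first three. Unlike the blot's bands, these masses can never be resolved, and the catalogue would confidently list the wrong structure.

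Stems released this way can in fact begin at the second residue, D-glutamate, so a lone alanine most likely comes last. The evidence is narrow, and the enzyme responsible is unknown. The laboratory should add shortened stems to its search and book time to break the peptides into fragments. Losing glutamate (129.043 daltons) while keeping alanine shows which residue leads, and losing 89.048 daltons puts alanine at the end. Several such fragments should agree before the surveys are labelled.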